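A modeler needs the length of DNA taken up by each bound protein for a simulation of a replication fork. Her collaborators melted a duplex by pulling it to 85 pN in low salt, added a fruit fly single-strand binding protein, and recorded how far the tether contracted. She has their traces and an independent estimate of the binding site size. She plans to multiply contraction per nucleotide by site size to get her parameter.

Before binding, one strand bears force F while its peeled partner usually hangs slack. If protein couples them, each bears F/2. With x the bare single-strand extension per nucleotide, the contraction is then x(85) − x(42.5), about 0.05 nm/nt, with no DNA taken up. Her multiplication would turn this elastic recoil into fictitious wrapping, and even a smaller signal could be partial coupling.

She should calculate this term first, then request measurements on a true single strand at matched force, buffer and occupancy. Her parameter must come from that substrate, measured also at the forces she simulates.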